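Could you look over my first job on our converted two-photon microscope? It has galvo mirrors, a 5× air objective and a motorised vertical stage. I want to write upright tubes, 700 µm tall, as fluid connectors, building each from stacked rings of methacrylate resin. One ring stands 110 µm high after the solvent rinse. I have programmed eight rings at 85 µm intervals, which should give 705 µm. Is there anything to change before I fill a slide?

Hold off on the 85 µm step. Your sum, (N − 1)s + h, assumes that the rings stay joined during rinsing. A long voxel probably has weakly cured ends, so rings can overlap on paper and still leave a stunted tube, a crooked one or nothing. The working step could be nearer 20 µm, although that roughly fivefold reduction is borrowed from different optics and only tells you where to look.

Use your first slide for full-height test blocks, with steps of 5 µm and then 10 to 90 µm in tens. Repeat at a few powers and speeds that lone rings survive, keeping the hatch and glass treatment intended for the tubes. Rinse normally, take side views, and divide each height by its design value. Adopt the largest step that consistently leaves sound blocks with a ratio close to one.

Where blocks collapse, bring the layers closer. Turning up the laser tends to add height without integrity, and slowing the galvos is unlikely to help. Once the step is settled, run the galvos faster to recover time, and image one tube on both sides of the rinse.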